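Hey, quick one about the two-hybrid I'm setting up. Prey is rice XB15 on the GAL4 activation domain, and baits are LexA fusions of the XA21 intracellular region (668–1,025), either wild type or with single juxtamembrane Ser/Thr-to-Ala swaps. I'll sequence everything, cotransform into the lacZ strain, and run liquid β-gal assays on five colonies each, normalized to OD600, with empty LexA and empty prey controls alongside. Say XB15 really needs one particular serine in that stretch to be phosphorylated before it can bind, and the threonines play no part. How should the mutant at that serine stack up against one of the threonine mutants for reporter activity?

Your bait includes the kinase domain, so it should be able to autophosphorylate its juxtamembrane region in yeast. Alanine at the critical serine removes the phosphate that XB15 needs, so the activation domain won't be recruited. A threonine swap leaves that serine available and, on your assumption, leaves binding intact.

A missing or degraded bait would also give a silent reporter, but that's unlikely to upset this comparison. All your baits share the same boundaries and LexA fusion, and a single alanine outside the kinase fold rarely wipes out a protein. Lower abundance of the serine mutant would only push it the way it's already going. To lose the contrast, the threonine mutant would have to be largely absent, and there's no particular reason to expect that.

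So the serine mutant should give much less β-gal per OD600, at or near the level of that bait with empty prey, while the threonine mutant should be clearly positive and roughly match wild type.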